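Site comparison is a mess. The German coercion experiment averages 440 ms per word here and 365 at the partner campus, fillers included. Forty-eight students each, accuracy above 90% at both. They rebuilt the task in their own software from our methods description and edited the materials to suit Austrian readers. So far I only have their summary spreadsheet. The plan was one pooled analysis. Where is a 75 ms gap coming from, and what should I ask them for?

Most likely the rebuilt task presents or times words differently from yours. A gap that includes fillers points to something general, and a methods section leaves out many settings. I'd check these in order:

1. The display or timing may differ. Cumulative presentation lets people press ahead and read afterward, while centered words, different masks or a held key that repeats can also change the pace. Ask for the experiment files, software version, hardware details and a screen recording of a few trials. Comparing that recording with your task is the quickest check.

2. The spreadsheet may be calculated differently. Tighter trimming, medians, back-transformed log means or omitting final words all lower the average. Ask for untrimmed data with participant, list, item, condition, trial order, word, position, reading time and accuracy, plus their script. Run both sites through one pipeline and see whether the gap survives.

3. The edits may have made the task easier. Ask for all sentences, questions and instructions as presented, and how often questions appeared. If the gap persists on unchanged sentences, wording isn't the main cause, though easier questions could be. Compare word counts too, since in a moving window, making sentences several words longer throughout may speed up even the unchanged words. Check regardless that the edits preserved the coercion contrast, especially the verbs and their objects.

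4. Their students may simply read faster, which is quite possible with 48 per site. Ask about recruitment, language background and previous experience with the task. If nothing else turns up, run about a dozen people on both versions in counterbalanced order to separate setup from sample.

You can probably still pool, because a baseline difference doesn't itself undermine a within-participant effect. Model log reading times with condition, site and their interaction, plus participant and item random intercepts and condition slopes. Report each site's effect with its interval, and repeat the analysis without substantially edited items.

If their display was cumulative or the edits changed the manipulation, report two separate experiments, and send them your own experiment files for any rerun.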